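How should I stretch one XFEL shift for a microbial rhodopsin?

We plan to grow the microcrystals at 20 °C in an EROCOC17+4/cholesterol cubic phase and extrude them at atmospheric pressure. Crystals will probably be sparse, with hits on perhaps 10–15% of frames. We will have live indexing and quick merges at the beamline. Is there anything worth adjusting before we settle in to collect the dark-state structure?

Test the injector temperature, because simply keeping the growth temperature may waste frames. For small A2A receptor crystals in this matrix, going from 20 to 4 °C nearly doubles indexed patterns per hour, although a smaller fraction of hits index. Reflection measurements rise by only about a third, and resolution stays put. The longer path through the wider cold stream probably contributes, but much of the gain may come from the stream remaining in the beam, where lumps could be shot repeatedly.

That benefit isn't established for rhodopsin, so check it on your sample. First confirm that your crystals and matrix tolerate 4 °C. Then collect short blocks at 20, 4 and 20 °C from one loading, fixing all other settings and letting each temperature settle. Rewarm if sharp lipid rings appear. Remove consecutive patterns that repeat an orientation, compare indexed yields, and then compare merging statistics at equal beamtime.

If the warm blocks disagree widely, reload and repeat. Spend the shift cold if the cold merge beats both warm merges by more than they differ from each other. Otherwise, collect at 20 °C.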